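Dear Ines,

A pollen biologist naturally assumes that each stained particle is a living grain. In some varieties, however, small stained blobs lie beside the grains, and software counts them too. Viability comes out high on every slide, so replication offers no protection.

A bird pathologist may likewise take a large walled body for one giant parasite, when it is a blood vessel stuffed with small ones. Staining for the vessel's muscle helps tell them apart. Each is trusting a form that two different things can take.

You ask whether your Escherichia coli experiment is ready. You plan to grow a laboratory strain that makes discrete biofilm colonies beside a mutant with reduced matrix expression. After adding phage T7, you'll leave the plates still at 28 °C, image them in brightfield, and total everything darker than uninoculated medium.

Your total also rests on form, and so is open to impostors. Your blobs, or packed vessels, would be clumps held together without matrix. Matrix-deficient Vibrio cholerae makes large ones under lytic phage, though its wild type doesn't. I only suspect this in E. coli, but it would flatter your mutant and could erase the difference.

Please first calibrate on a strain with its matrix synthesis genes deleted, covering each redundant component, grown with and without T7 throughout. Exclude what it forms with phage. A pollen-style minimum size would miss large clumps, so try one maximum area for all wells, retaining mature parental colonies. If no cutoff separates them, use a matrix stain.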